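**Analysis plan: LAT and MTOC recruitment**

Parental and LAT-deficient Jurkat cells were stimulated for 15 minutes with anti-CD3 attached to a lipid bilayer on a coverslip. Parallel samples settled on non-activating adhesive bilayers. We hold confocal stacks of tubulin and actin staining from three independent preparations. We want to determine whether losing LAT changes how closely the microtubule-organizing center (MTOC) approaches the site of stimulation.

We will use MTOC distance from the stimulus as the usual measure of polarization. This measure can mislead when anti-CD3 is carried on small beads, which Jurkat cells can engulf and hold near the MTOC. Our antibody is presented on a coverslip-supported bilayer, so there is no particle to engulf and no bead uptake check is needed. We will compare MTOC height, both raw and divided by cell height, between the lines. Cells will count as polarized when the MTOC is centered over the contact and below a cutoff drawn from the non-activating samples.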